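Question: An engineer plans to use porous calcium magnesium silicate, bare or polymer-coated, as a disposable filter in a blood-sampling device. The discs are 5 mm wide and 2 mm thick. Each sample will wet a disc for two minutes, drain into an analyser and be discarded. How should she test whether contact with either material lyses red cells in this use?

Model answer: A reactive material invites the suspicion that a short test will end before its effect begins. Premature scoring turns "later" into "never", as when an implantation signal is judged useless in mutant mice whose uteri simply become receptive a day late. Silicate bone scaffolds can similarly look harmless at one hour and cause marked lysis by 24, probably because they go on changing the fluid.

For that to mislead, real contact must outlast the test. Here it lasts two minutes, so an hour already exceeds it thirtyfold.

She should use the standard one-hour assay at 37 °C, with triplicates of equal mass, saline and water-lysed controls, and cell-free blanks. After clearing the supernatants and reading them at 541 nm, she can accept either material for this brief contact if lysis is below 2%.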